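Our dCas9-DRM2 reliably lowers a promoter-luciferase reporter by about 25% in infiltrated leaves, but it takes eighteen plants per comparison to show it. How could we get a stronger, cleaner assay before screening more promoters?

I'd lower the reporter dose first. Infiltration delivers many unintegrated copies that start expressing before DRM2 has accumulated, so your 25% may reflect strong repression of only a fraction of them. Try reporter at OD600 0.005, 0.02 and 0.1, holding the effector near 0.3 and balancing with an empty strain. Also try delivering the effector a day earlier, though the first infiltration can weaken the second, and sample at days three and five.

To cut noise, put Renilla on the reporter T-DNA and the guides on the effector T-DNA. Pair active and catalytically dead DRM2 on opposite halves of the same leaf, pool three or four discs per patch, and analyse paired log ratios with plant as the replicate. Halving the standard deviation cuts the plants needed roughly three to fourfold.

If the effect stays small, bisulfite sequence the reporter promoter from both treatments. Sparse methylation calls for three or four guides (tested singly first, including a central one) or SunTag recruitment, and for omitting any p19, which binds the small RNAs that can reinforce methylation. Heavy methylation only with active DRM2 suggests this promoter is only modestly sensitive. If both are heavily methylated, the leaf has left DRM2 little to add, and demethylation with dCas9-TET1 may give a larger response.

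A single-copy stable reporter removes the copy number and much of the delivery problem, but takes months, so save it for your best hits. For the screen, include your current promoter in every batch as a benchmark. Run active and dead TET1 too, since DRM2 alone could miss any promoters the leaf methylates itself.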